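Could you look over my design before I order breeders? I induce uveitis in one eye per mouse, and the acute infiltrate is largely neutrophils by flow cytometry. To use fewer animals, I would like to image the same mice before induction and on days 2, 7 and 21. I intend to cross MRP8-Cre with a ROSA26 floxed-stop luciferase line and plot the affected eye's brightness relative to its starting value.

Order LysM-Cre. MRP8-Cre, also called S100A8-Cre, is more selective on paper, yet live images can show two similar eyes despite intense neutrophilic disease in one. Light from neighboring skin is a plausible but unproven reason. Keep your flow panel, because LysM also labels other myeloid cells.

Next, change the plot. The whole head can brighten severalfold between visits, which your calculation would count as inflammation. At every visit, subtract the healthy eye's flux from the affected eye's, then divide by flux from fur on top of the head. Treat this as a relative index of inflammation in and around the eye.

Use albinos if possible and one aliquoted luciferin batch. Dilate with phenylephrine, shield the snout and ears, and begin ten minutes after injection. Average three or four exposures, initially three minutes each.

Support for the line choice is modest, so try a few animals first. Verify disease by optical coherence tomography, and expand only if the index rises above both preinduction and sham readings and follows your flow time course.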